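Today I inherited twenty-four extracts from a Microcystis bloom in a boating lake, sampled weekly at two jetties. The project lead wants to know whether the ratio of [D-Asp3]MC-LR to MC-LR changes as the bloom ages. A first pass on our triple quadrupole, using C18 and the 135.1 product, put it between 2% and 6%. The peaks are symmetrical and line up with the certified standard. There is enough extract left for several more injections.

I will reinject everything with 981.5 → 539.3 as the quantifier and 981.5 → 375.2 as the qualifier. That combination distinguishes [D-Asp3]MC-LR from dmAdda isomers, which are short of a methyl on the Adda backbone. They can hide inside a symmetrical peak at the right time and supply both 135.1 and 213.1. At ratios this low, isomers totaling 1% of MC-LR would turn a true 2% into 3%, assuming equal response. A change in their level could pass for my seasonal trend.

That figure is only illustrative, because their abundance in blooms is poorly known. To see whether they are here, I will overlay 553.3, 361.2 and 585.3 on the analyte trace. I will also work out each concentration three ways against the standard. If 539.3 and 375.2 agree while 135.1 reads higher, the first pass probably included isomers.

Before plotting, I need to confirm separation from [Dha7]MC-LR, another source of 539.3, using MC-LR as its approximate marker. I also need new quantitation limits for the weaker ions. The old values get relabeled as summed isomers.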